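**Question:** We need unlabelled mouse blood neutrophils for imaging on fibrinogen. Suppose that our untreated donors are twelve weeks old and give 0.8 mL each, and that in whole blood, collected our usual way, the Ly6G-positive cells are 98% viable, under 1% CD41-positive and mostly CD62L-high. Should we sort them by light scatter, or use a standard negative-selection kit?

**Best answer:** A kit throws away whatever its beads catch, so ask whether your cells could be attached to anything unwanted. Such cells can vanish with their partners, leaving a smaller, skewed harvest.

Mouse neutrophils often have platelets stuck to them, which cuts recovery, probably in just that way. Depleting the donors' platelets before bleeding can then raise yield.

But a substantial loss requires plenty of aggregates. CD41 marks platelets, and fewer than one in a hundred of your neutrophils carry it. Losing every one of those would hardly change your harvest, so depletion has almost nothing to rescue. Scatter sorting would only add handling and distinguish cell types less well. Bleed the mice untreated and run the kit as directed.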